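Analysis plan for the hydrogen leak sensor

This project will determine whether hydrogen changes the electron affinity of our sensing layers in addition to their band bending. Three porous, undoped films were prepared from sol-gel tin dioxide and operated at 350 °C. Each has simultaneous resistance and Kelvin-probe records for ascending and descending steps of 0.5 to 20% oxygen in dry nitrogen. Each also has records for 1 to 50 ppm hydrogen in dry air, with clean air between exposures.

We will use the conventional oxygen calibration. That calibration becomes doubtful when oxygen changes the work function by a route other than band bending, as is suspected for flame-made, undoped γ-WO3. There, molecular adsorption may account for a non-monotonic relation with resistance. Our films are tin dioxide, which shows classical band bending in hot, dry oxygen mixtures, so that concern does not apply.

1. We will average the settled portion of each gas step and convert contact potential to work function change using the probe's sign convention. The clean-air intervals will supply estimates of noise and drift.

2. As routine quality control, we will plot R and φ against oxygen concentration and confirm that both increase and that the ascending and descending readings agree.

3. For each film, we will regress ln R on φ over the oxygen steps and inspect the residuals for linearity. The slope b gives m_ref = 1/(b·kT), where kT is about 54 meV at 350 °C. A value near one will be read as consistent with depletion-controlled transport.

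4. Each hydrogen exposure will be referenced to the preceding air baseline. Its band-bending change will be calculated as qΔVs = m_ref·kT·ln(R/R_air), using that film's own calibration.

5. The affinity change will be calculated as Δχ = Δφ − qΔVs. This assumes a fixed bulk Fermi position, so we will flag any exposure after which the baseline fails to recover. We will also mark values that require extrapolation beyond the calibrated resistance range.

6. We will propagate probe noise, drift and slope uncertainty into Δχ, and plot both contributions against hydrogen concentration for every film.

We will conclude that hydrogen alters electron affinity if Δχ exceeds its uncertainty in the same direction across the films. Otherwise, we will report that band bending accounts for the response within our resolution.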